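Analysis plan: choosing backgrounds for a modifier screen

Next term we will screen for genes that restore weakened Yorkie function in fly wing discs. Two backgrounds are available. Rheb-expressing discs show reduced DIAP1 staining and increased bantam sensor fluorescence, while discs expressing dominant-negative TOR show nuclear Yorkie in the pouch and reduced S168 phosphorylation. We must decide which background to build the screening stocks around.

Altering TOR uncouples these markers from Yorkie activity. Excess signaling lowers DIAP1 and bantam together without detectably weakening Yorkie, whereas inhibition reduces target binding and transcription despite nuclear, less phosphorylated Yorkie. Choosing Rheb could therefore send the screen after the wrong process. Because supporting evidence is sparse, we will first test both backgrounds with fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter, using Yorkie knockdown to verify sensitivity. Chromatin immunoprecipitation will settle conflicting readouts. A background will qualify only if its reporters decline, ideally alongside enhancer occupancy.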